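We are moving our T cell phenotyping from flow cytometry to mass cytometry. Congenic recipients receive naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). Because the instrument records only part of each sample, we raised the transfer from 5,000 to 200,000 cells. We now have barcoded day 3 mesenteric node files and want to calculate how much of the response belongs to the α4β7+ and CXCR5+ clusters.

A cluster's share is its event count divided by all donor events. Random instrument losses cancel from this ratio. Transfer size does not, because it changes the response inside the mouse.

Write the percentage at dose n and day t as

P(n,t) = P(5,000,t) + B(n,t).

If competition for priming limited division and hence α4β7, B would be negative. In fact, for α4β7 in mesenteric nodes, B is positive on day 3 at 50,000–200,000 cells and near zero by day 5. Acquiring more events only measures the inflated value more precisely.

One dose leaves two unknowns. To separate them, immunize recipients of 5,000, 50,000 and 200,000 cells identically, sample nodes on both days, and calculate

B(n,t) = P(n,t) − P(5,000,t),

with confidence intervals across mice. If low-dose events are too scarce, run every titration group by flow. Expect no detectable dose effect on CXCR5+ frequency or relative egress.

Keep the lowest workable dose, and label early high-dose α4β7 values as dose-dependent. The mechanism is unknown and the evidence covers one regimen, so remeasure B whenever priming changes.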